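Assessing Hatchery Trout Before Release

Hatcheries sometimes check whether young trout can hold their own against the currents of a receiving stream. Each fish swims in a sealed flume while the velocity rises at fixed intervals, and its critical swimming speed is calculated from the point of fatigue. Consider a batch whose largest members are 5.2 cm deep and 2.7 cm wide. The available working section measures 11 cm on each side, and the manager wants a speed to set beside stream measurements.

The largest trout fill about 9% of this section, since their frontal area, A = π × depth × width / 4, is 11 cm². Although custom permits 10%, such confinement can cost roughly a quarter of measured speed, even with ample tail room. The solid-blocking correction returns only about a fifth of that deficit.

Choose a side near √(A/0.02), here 24 cm. If pumping capacity forbids this, stay below 5% with at least 15 cm. That ceiling is precautionary and derives from juvenile carp, so verify it against matched trout in the roomier section.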